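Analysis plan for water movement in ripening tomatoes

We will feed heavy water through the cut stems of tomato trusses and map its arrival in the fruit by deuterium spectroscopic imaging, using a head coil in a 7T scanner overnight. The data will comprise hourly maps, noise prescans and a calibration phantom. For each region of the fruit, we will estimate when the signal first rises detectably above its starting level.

A hasty analysis could call a region unlabelled when avoidable noise hides its signal. Room lighting can add deuterium receive noise, and cutting the main breaker reduces it. Simply switching off for the night probably leaves some. The evidence covers one room and head coil, so we treat this as a possibility in ours.

Facilities will first authorise switching and confirm that ventilation, oxygen monitoring, intercom and emergency lighting remain available. We will then acquire all fruit scans, prescans and phantoms with the RF door shut and the breaker off, and set detection thresholds from those prescans.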